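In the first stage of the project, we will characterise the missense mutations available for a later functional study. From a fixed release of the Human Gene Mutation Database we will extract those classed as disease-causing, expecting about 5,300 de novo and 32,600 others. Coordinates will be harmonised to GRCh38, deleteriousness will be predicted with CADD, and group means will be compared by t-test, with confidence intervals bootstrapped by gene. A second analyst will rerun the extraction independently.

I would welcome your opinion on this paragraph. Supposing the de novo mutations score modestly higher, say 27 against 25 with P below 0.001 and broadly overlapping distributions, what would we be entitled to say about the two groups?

Scores of 25 and 27 are evidently on CADD's scaled, logarithmic ranking, where they correspond to roughly the top 0.3% and 0.2% of possible substitutions. Both groups therefore score highly, as expected of mutations selected as disease-causing, and the two-point gap is not a percentage difference in damage.

That selection would matter if you were generalising to all de novo mutations, but your purpose is to describe the catalogue available for functional work, for which these are the right variants. Mutations in the same gene are not independent, which makes the t-test's P value optimistic, but your bootstrap by gene already addresses this. Let that interval carry the inference.

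Provided it excludes zero, you may say: "Among disease-causing missense mutations in this HGMD release, those reported as de novo had modestly higher predicted deleteriousness than the others (mean CADD 27 versus 25), with broadly overlapping distributions." Give the interval alongside it. The paragraph is sound for its stated purpose.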